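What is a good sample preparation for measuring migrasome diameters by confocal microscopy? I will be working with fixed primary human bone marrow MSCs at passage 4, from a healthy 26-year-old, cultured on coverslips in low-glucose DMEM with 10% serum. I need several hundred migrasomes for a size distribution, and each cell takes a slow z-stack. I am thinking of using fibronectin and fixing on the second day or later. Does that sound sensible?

One slow stack per cell means that migrasomes per cell will set your workload, and fibronectin is not the best coating for that. With your cells and medium, poly-L-lysine gives more at 24 hours. It also beats laminins, collagen IV and plain glass. People pick fibronectin to encourage crawling, but MSCs can grow migrasomes on fibres left by a retracting edge while the cell stays put.

Coat the coverslips with poly-L-lysine at 5 µg/cm² and fix at roughly 24 hours. Do not count on a later build-up, as numbers per cell on fibronectin drop between days one and three. Whether another time would be better on poly-L-lysine is still open.

Stain with fluorescent wheat germ agglutinin and measure the swellings on fibres, including those at junctions and ends. The first time, also plate on fibronectin at 5 µg/cm² as a positive control for TSPAN4 staining, which confirms their identity. Count 50 or more cells on each coating and repeat from an independent culture. If poly-L-lysine leads as expected, collect your diameters on it and state the coating beside the distribution. If it does not, use fibronectin.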